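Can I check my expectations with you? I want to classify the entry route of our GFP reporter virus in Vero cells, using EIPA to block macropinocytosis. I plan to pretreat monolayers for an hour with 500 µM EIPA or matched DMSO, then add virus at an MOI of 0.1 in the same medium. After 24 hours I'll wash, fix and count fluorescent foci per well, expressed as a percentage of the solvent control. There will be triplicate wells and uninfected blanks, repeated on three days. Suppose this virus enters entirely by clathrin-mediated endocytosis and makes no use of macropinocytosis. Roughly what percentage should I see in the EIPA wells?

That 500 µM stands out. EIPA is usually used at roughly 25–100 µM, often for just a few hours, and you'd be leaving five to twenty times that on the cells for 25 hours. It blocks macropinocytosis by inhibiting sodium/proton exchange, so at this exposure I'd expect badly disturbed cytoplasmic and endosomal pH, reduced protein synthesis, and probably extensive rounding and death.

Would that reach your readout? Yes, because a fluorescent focus needs a cell that stays attached, supports the virus and makes GFP. A virus entering through clathrin needs all of those too, and your wash will remove detached cells. The DMSO wells don't share the damage, and uninfected blanks only give you background fluorescence.

So although selective inhibition would leave you near 100%, I'd expect far less, probably below 10% and possibly no foci at all. That figure is rough, but the drop should repeat nicely on all three days and look misleadingly like dependence on macropinocytosis.

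I'd titrate about 10–100 µM, measuring viability and counting nuclei, and choose a dose that blocks 70 kDa dextran uptake while sparing transferrin uptake. Limit treatment to the pretreatment and an hour or two of entry, then wash out drug and virus. Include wells given the same pulse after entry to reveal later effects. Under those conditions, a purely clathrin-dependent virus should stay close to the solvent control.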